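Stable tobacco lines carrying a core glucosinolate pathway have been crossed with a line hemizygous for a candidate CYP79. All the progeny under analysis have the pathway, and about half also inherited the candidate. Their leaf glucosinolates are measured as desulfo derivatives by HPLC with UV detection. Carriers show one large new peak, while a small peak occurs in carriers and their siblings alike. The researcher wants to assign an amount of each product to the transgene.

Report unsubtracted amounts and detection limits beside two controls: the noncarrier siblings, and plants with the same pathway plus an active CYP79 that does not use the small peak's precursor.

The reason is that the detector sums two sources. Siblings yield host product B. Carriers yield M = E + fB, where E is the transgene's contribution and f is the fraction of host production that survives. Subtracting siblings assumes f = 1, but an active CYP79 can push f toward zero. Letting f run from zero to one puts E between max(0, M − B) and M, before sampling error and provided host production never increases. Equal peaks thus allow anything from no activity to an entirely enzyme-made product, however many siblings you measure.

The active control tests whether f can fall in these lines, which matters because the scant evidence comes from transient expression. It cannot supply the candidate's own f. Resolve doubtful peaks by assaying microsomal oxime formation with the single amino acid. Since E also reflects downstream conversion, test both aliphatic and aromatic core pathways before ranking substrates.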